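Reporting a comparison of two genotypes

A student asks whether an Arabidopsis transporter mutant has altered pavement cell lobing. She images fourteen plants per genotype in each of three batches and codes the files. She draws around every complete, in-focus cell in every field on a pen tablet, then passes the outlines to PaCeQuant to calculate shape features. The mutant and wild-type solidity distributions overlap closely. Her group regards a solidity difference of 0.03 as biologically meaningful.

Overlap can mislead when software finds the cells, because it may omit large, heavily lobed ones and pull a mutant toward wild type. Here the student outlined every eligible cell, and the program only calculated features, so the ordinary analysis applies.

Average solidity within each plant and estimate the genotype difference, allowing for batch. If the 95% confidence interval lies wholly between −0.03 and 0.03, report no meaningful change in lobing as measured by solidity. If it extends past either limit, a meaningful change remains possible. No further tracing is needed.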